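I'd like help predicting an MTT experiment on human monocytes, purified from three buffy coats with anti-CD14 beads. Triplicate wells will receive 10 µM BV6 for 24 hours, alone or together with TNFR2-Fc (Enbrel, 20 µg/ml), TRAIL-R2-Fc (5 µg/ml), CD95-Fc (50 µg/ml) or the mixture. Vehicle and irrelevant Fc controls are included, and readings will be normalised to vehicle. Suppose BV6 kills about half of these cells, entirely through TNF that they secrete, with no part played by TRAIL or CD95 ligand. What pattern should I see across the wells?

MTT reports the total reducing activity in a well, so your signal depends on both how many monocytes survive and how active they are. Fc proteins can engage monocyte Fc receptors, and BV6 can alter metabolism through NF-κB signalling. To imitate rescue, though, such stimulation would have to roughly double the signal from each survivor. A modest shift is much more likely, and your irrelevant Fc wells should expose any general Fc effect. If TNF played no part, the Enbrel wells would stay down with that control.

You might also wonder whether the decoys are too dilute or inactive. Enbrel at 20 µg/ml is roughly 130 nM, whereas even a generous 10 ng/ml of secreted TNF is about 0.2 nM of trimer. That is an excess of several hundredfold, present from the start, and Enbrel also binds membrane TNF. A little autocrine signalling could escape, but losing most of the protection is unlikely. Inactive TRAIL-R2-Fc or CD95-Fc would not change this prediction, because under your assumption their ligands contribute nothing anyway.

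With vehicle set to 100%, you should see about 50% for BV6 alone, and about the same for BV6 with irrelevant Fc, TRAIL-R2-Fc or CD95-Fc. Enbrel should restore the signal to near vehicle, roughly 85 to 100%, and the mixture should match Enbrel alone with no added benefit. The depth of killing may differ among your three donors, but each should show this same pattern of rescue only in wells containing Enbrel.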